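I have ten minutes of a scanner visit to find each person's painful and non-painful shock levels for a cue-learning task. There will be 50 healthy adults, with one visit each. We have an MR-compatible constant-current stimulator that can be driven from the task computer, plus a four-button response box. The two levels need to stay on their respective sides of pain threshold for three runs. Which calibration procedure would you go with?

I'd use a computer-driven ascending series followed by a short randomised check of the two levels. You need levels comfortably either side of threshold, so the time is better spent verifying them than estimating threshold precisely.

Calibrate with the participant in the bore, using the task's electrodes and pulse settings, ideally with scanner noise. Explain the scale beforehand, and label the buttons "not felt", "felt but not painful", "painful but tolerable" and "too strong".

Spend about four minutes on two ascents, with one shock every five or six seconds. For pulses of around 1 to 2 ms through surface electrodes, start near 0.5 mA and rise by about 20% per step, piloting these values on your setup. Begin the second ascent at half the first pain threshold and use its result, since first estimates tend to be cautious. Have "too strong" end the ascent, and enforce your approved maximum in software.

Set the low level at about 60% of pain threshold, provided it is clearly felt. For the high level, spend two minutes stepping up to about 6 on a 0 to 10 pain scale, using the buttons to move a cursor. Leave a generous margin here, because habituation is the likeliest way to lose the contrast.

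Then deliver five of each in random order, requiring all lows to be felt but painless and all highs to be painful but tolerable. If either fails, adjust it by 10 to 15% and retest. That leaves a minute or two spare.

Between runs, give two uncued shocks at each level, apply the same adjustment rule and log any changes. Use these probes to judge drift, since cues bias ratings during the task.

A Bayesian staircase such as QUEST is better if threshold itself is an outcome. Letting participants adjust the current themselves is quicker, but shocks they control probably hurt less, so a level self-set just below threshold can be painful in the task and would still need the randomised check. If scanner time gets squeezed, do the ascents outside and only verify in the bore. Either way, attach the electrodes early so the contact has settled.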